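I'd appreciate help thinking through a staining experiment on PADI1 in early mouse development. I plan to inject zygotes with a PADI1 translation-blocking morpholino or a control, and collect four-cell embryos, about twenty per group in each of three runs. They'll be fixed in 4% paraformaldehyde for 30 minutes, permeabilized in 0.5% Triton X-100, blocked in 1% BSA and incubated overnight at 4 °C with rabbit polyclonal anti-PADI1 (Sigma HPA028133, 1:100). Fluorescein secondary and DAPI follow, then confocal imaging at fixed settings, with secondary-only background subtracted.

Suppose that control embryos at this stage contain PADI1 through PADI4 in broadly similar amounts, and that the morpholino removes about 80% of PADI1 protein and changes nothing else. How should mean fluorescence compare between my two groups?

The fluorescence will reflect everything the primary antibody binds, together with background. Subtracting the secondary-only signal removes autofluorescence and secondary sticking, but leaves any off-target binding by the primary. If staining is specific and proportional to antigen, the morpholino group should retain about 20% of the control signal.

The main risk is recognition of the other PADIs, which share roughly half their sequence with PADI1 and are untouched by the morpholino. If PADI2, PADI3 and PADI4 each stained as well as PADI1, the signal would fall only from 4 units to 3.2, a 20% drop that could be mistaken for a failed knockdown. If each stained a tenth as well, it would fall from 1.3 to 0.5, still a drop of about 60%. Hiding the knockdown therefore requires strong cross-reactivity. HPA antibodies are generally raised and affinity-purified against fragments chosen for low similarity to other human proteins, which makes that less likely, although it does not guarantee specificity in fixed mouse embryos.

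A related concern is that an antibody raised against human PADI1 might recognise the mouse protein weakly, leaving nonspecific staining as a larger share of the total. Orthologues are considerably more alike than these family members are, so useful recognition is plausible. The fixation and permeabilization are conventional for early embryos and should affect both groups equally.

Mean fluorescence should most likely be clearly lower in the morpholino group, at roughly 20 to 40% of control, with the upper part of that estimate allowing for modest off-target staining. The decrease should not be read as an exact percentage of protein removed. If it proves much smaller, the antibody should be tested on cells expressing each mouse PADI separately before the morpholino is blamed.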